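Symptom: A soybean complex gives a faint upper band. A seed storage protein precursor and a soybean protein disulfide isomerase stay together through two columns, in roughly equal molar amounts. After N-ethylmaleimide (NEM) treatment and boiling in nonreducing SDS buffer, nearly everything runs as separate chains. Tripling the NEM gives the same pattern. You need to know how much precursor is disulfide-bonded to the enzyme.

Likely cause: The bond may be breaking during denaturation. NEM seems unable to reach the folded enzyme's second active-site cysteine, which then releases the partner as the protein unfolds. An unchanged result with more NEM does not show complete trapping.

Remedy: Change this resolving cysteine to alanine in each site separately, repurify and run beside wild type. A much stronger band of matching mobility supports the diagnosis. Quote wild-type linkage as "at least" the measured value, alongside the purification ratio and the mutant value, which may overstate natural linkage.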